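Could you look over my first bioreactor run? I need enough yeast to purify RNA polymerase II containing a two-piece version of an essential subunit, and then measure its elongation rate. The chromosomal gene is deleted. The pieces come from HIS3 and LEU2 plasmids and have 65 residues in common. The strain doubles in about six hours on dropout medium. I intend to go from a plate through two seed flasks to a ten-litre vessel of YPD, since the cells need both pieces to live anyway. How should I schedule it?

Change the medium first. Both seed flasks and the vessel itself should lack histidine and leucine.

Your cells need a working subunit, and a rebuilt gene would supply one. The common coding stretch offers a route for recombination, after which one plasmid is expendable. A single night without selection can be enough for intact protein to appear, and your polymerase would then look more normal than it is.

The ratio of revertants to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is time and Tr and Ts are their respective doubling times. If these were two and six hours, the ratio would rise about 250-fold in a day.

1. Streak your stock on double-dropout plates, and use only such plates for maintenance.
2. Make all liquid medium with 0.67% yeast nitrogen base, 2% glucose and supplements without histidine or leucine. Add no yeast extract or peptone, including in feeds. Start at 30°C.
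3. Record a growth curve in this medium to confirm Ts and find where log phase ends.
4. Allow Ts × log2(target OD/starting OD) for each stage. You could grow a 25 mL seed, expand it to 500 mL at OD600 1.0, and inoculate to a final ten litres at 0.05. Reaching 0.8 then takes 24 hours.
5. Harvest during log phase, and treat an unexpectedly early finish as a warning. For more biomass, use more volume or another run.
6. Grow the intact-subunit control, carrying both markers, in the same medium.
7. Before purifying, immunoblot each batch next to that control with antibodies recognising both pieces. Reject batches with a full-length band.

Do not simply trim away the common stretch, since both pieces may need it for stable expression. The evidence for overnight reversion is thin, and recombination is its likely but unconfirmed cause. Double selection can keep intact protein undetectable, but recombinants might retain both markers, so always do the blot.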